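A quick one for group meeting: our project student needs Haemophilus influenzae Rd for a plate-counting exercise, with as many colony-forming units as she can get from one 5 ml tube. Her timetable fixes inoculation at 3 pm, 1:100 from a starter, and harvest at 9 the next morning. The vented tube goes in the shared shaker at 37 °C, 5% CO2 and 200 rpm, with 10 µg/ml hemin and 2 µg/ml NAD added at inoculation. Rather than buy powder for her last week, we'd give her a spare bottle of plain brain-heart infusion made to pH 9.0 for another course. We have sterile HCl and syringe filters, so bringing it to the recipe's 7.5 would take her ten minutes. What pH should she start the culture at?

My first instinct is to adjust to 7.5, since pH 9.0 is above the comfortable range for Haemophilus and ten minutes is nothing. But that assumes the pH in the bottle is the pH the cells experience, and this is 5 ml shaken in a vented tube under 5% CO2 for eighteen hours.

Plain brain-heart infusion has phosphate and peptides but no bicarbonate added to balance that gas. Broth set to 7.5 will therefore drift toward 7, and acids from glucose metabolism should push it lower. In the alkaline bottle, CO2 converts the extra base into bicarbonate. If I assume that yields 20 to 40 mM, with a typical 1.2 mM dissolved CO2 and a pKa of 6.1, it settles around pH 7.3 to 7.6. Adding HCl would remove that buffering reserve.

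Does the reserve matter at harvest? A 1:100 inoculum needs fewer than seven doublings to regain the starter's density, so at a typical 30 to 45 minutes each, the neutral culture should finish growing that evening. It then spends most of the night in stationary phase, when H. influenzae tends to lose viability. It could look nicely turbid at nine and still plate poorly. A later finish in better buffered broth should favor live counts.

What counts against 9.0 is the initial exposure. Some of the inoculum could die, but a small shaken volume should leave the most alkaline range within an hour or two, and the schedule has hours to spare for a lag. NAD is less stable in alkali, but it goes in only at inoculation, so its exposure is short. Hemin stays more soluble in alkali, so it is no objection.

All this depends on gas getting through the cap quickly enough. She can check beforehand by shaking an uninoculated tube there for two hours and reading its pH immediately, expecting about 8 or below and loosening the cap if it is higher.

I am moderately confident that the unadjusted broth will give more colony-forming units at that harvest time, although the advantage is inferred. She should start at pH 9.0.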